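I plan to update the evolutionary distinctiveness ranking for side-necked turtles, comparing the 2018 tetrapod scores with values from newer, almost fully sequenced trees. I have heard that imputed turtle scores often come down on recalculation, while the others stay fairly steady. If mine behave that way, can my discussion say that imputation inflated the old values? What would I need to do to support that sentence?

A quick old-versus-new comparison would blame imputation for a difference that has several possible sources. The newer trees also differ in sampling, dating and perhaps taxonomy. The pattern you describe does occur in turtles, and imputation is a likely reason, but it is not an established one.

Nor does imputation always inflate scores. For randomly missing species, genus or family means run high, sharing relatives' scores runs low, and the hybrid behind the 2018 lists is about right on average, despite individual errors. Results differ between labs, so test your own group as follows.

1. Label each published score as imputed or tree-derived, and confirm the imputation method. Match species names between sources, noting splits and mergers.
2. Use taxonomically complete dated trees based on the best-sampled phylogeny. PASTIS with MrBayes can supply estimated placements for species still unsequenced.
3. Calculate fair-proportion distinctiveness as ED = Σ(L/n) from root to tip, where L is a branch's length and n is its number of descendant species. Rank by the median across trees.
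4. Compare old and new scores separately for the two groups, paying most attention to newly sequenced species. If only imputed scores shift, reassess those species. If tree-derived scores shift too, look into dating, sampling and taxonomy.
5. To isolate the cause, work on a single new tree. Calculate scores for the formerly missing species that now have sequences, prune those same species, and impute their scores by the original method. Compare the two sets. Pruning random species would not answer your question, because the ones really missing may be atypical.

If step 5 reproduces the excess, attribute it to imputation for those species. If you stop at step 4 and see the expected pattern, publish the recalculated ranking and write: "Many imputed scores exceeded their recalculated values, probably reflecting imputation, although the trees also differ in sampling and dating."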